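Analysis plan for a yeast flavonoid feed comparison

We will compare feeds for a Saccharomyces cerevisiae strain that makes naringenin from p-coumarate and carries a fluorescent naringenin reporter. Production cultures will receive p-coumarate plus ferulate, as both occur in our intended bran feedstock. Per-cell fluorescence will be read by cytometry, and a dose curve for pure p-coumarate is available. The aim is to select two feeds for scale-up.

Before interpreting any sample, we will measure the reporter with both compounds together, alongside each alone and an unsupplemented control. All four conditions will be replicated, using a p-coumarate dose shown by titration to permit normal growth without saturating the reporter.

A second substrate can alter a cellular sensor's response to the first while producing no signal itself, so a ferulate-only control cannot validate the existing curve. Whether this yeast behaves that way is unknown.

The deciding quantity will be E, the fluorescence gained by adding p-coumarate in the presence of ferulate divided by the gain in its absence:

E = (F_both − F_ferulate)/(F_coumarate − F_control).

We will retain the pure-compound curve at doses where ferulate alone gives background and E is indistinguishable from 1, given replicate variation. For any other outcome, we will first try recalibrating with ferulate at its feed concentration. Any feed that we cannot test will get ferulate-containing standards by default.

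The reporter will supply a shortlist, from which we will select the two feeds with the highest naringenin by LC-MS.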